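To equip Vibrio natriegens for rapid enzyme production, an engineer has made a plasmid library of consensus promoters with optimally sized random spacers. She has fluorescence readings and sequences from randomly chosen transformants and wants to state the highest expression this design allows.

Colony count equals transformed cells multiplied by the fraction that survive their insert. With DNA and competent cells matched, dividing library yield by a harmless control's yield therefore estimates survival. Build replicated controls with a suboptimal spacer and with no promoter boxes. If excessive transcription kills, the ratio falls and dampening motifs accumulate, so also compare several dozen sequences per library. Most variants can vanish despite weak translation, and extra picking cannot retrieve them. The evidence comes from one E. coli system, but if these checks show selection here, her highest reading is only a lower bound.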